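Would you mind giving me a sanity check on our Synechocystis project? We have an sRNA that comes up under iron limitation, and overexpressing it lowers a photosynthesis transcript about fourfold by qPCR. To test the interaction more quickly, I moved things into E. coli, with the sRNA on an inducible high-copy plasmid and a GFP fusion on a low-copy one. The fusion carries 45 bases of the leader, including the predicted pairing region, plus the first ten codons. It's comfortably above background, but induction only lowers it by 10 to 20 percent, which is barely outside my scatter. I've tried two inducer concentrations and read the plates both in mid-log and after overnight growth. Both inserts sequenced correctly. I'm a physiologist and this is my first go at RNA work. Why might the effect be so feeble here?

My best bet is that E. coli isn't reproducing the native regulation. Your sRNA may be unstable or incorrectly terminated there, or need Synechocystis ribonucleases. Run a northern beside RNA from iron-starved Synechocystis, including uninduced E. coli, since leaky expression could also hide repression. If the band is weak or the wrong size, reclone from the native start with a strong terminator.

If it looks right, suspect the short fusion. Try the full leader from the mapped transcription start plus 30 to 50 codons, alongside a known sRNA and target pair as a positive control.

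Should that fail, skip further inducer tuning and return to Synechocystis, as the effect could be indirect. A transcript drop soon after sRNA induction, lost with a seed mutant, would support direct pairing.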